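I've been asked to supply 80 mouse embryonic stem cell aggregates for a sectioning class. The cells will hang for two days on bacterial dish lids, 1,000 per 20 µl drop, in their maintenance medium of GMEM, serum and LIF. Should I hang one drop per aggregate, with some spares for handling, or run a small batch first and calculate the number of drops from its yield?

The first option treats a count of containers as a count of objects. Since cells assemble themselves, that conversion can fail when it is carried into a medium or vessel where it was never established. These very cells, hung at this density in serum-free N2B27, typically make multiple unequal aggregates, so counting drops would underestimate their number and overestimate their size. Which difference between the media is responsible is unknown.

Am I carrying the rule anywhere new, though? My drops will contain serum and LIF, and that is the combination in which one aggregate per drop holds. A preliminary batch would spend two days confirming it. I'll hang 100 drops, allowing 20 for transfer losses, and collect them on the second day.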